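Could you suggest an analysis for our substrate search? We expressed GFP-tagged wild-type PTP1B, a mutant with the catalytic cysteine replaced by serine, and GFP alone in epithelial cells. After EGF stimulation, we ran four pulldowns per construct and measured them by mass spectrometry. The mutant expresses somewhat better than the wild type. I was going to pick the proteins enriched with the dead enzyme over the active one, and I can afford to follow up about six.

Your comparison is the right one. The case in which I would distrust it is a deubiquitylase with its catalytic cysteine changed to alanine. Such a mutant can hold free ubiquitin, apparently shutting out substrates that the wild type still binds. PTP1B, however, is a tyrosine phosphatase. Its active site recognises phosphotyrosine and does not grip ubiquitin, and its cysteine-to-serine mutant is an established trap. You can proceed in the usual way.

First, discard contaminants, take log2 intensities and make sure that the replicates group by construct.

Second, remove background by requiring at least twofold enrichment with the mutant over GFP alone, at a 5% false discovery rate.

Third, correct for the higher expression of your mutant. This matters most in your data, because extra bait will make ordinary partners look trapped. For each PTP1B sample, calculate log2(protein intensity) minus log2(PTP1B intensity).

Fourth, compare those corrected values between mutant and wild type. Keep proteins that are at least twofold higher with the mutant, again at a 5% false discovery rate. Include those found consistently with the mutant but undetected with wild type, as an efficiently released substrate can give exactly that pattern.

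Fifth, choose your six by the size and consistency of their enrichment, favouring proteins known to become tyrosine-phosphorylated after EGF treatment. The EGF receptor is a known substrate and makes a useful positive control.

Sixth, confirm each interaction by reciprocal immunoprecipitation, and check with a phosphotyrosine antibody that the captured protein is phosphorylated.

Finally, test the reaction itself. Purify each candidate from stimulated cells, wash away partners and phosphatase inhibitors, and incubate it with recombinant active PTP1B or tag alone. Blot for phosphotyrosine and for total candidate. An enzyme-dependent loss of phosphotyrosine with no loss of protein shows that PTP1B can dephosphorylate it in vitro.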